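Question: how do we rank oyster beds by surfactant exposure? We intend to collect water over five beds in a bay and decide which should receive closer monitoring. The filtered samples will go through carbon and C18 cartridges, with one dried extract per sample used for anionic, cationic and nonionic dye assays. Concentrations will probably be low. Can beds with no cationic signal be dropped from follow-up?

Do not drop a bed on that evidence. Making one extract means pooling the eluates, and pooling before drying is known to depress all three dye readings in one estuarine water, sometimes until cationics cannot be detected. Your bay may or may not do the same, but if it does, an exposed bed could look clean.

To prevent this, dry the C18 and carbon eluates separately and redissolve each in about 4 mL of water. Assay both for anionics (1.1 mL), cationics (1.1 mL) and nonionics (1.5 mL). Subtract the matching procedural blanks, add the amounts from the two cartridges and divide by the sample volume.

If an extract has already been pooled, there is no established correction factor, so collect more water.

Even separate extracts can hide cationics. The anionic SDS, in fivefold excess, pushes the cationic CTAC below detection in the disulfine blue assay. A cationic reading alongside anionics therefore gives only a floor for exposure.

Compare the beds using the summed results, and keep any bed with anionics but no cationic signal on the follow-up list.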